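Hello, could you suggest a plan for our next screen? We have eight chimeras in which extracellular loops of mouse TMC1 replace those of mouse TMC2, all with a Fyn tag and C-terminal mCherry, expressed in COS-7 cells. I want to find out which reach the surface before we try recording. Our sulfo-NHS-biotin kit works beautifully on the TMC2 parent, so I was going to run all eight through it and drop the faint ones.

That could discard well-delivered chimeras. Mouse TMC1 largely escapes biotinylation at the surface, probably because its outer lysines are inaccessible, and your swaps could transfer that property. Success with TMC2 does not establish that they can be labeled.

Screen by confocal imaging with EGFP-CAAX, alongside surface-targeted and ER-retained parents. Choose cells blind, fix your thresholds, and measure what share of above-threshold green intensity falls in red-positive pixels. Average over independent transfections, trusting only large differences. Verify the leaders by plasma membrane fractionation against the retained parent, and keep whichever pass both tests.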